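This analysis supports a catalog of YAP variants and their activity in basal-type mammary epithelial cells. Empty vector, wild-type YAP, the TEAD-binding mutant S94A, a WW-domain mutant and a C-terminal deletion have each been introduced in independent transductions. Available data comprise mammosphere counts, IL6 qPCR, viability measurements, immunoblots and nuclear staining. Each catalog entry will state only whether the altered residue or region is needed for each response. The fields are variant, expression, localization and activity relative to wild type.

The primary analysis will compare each variant directly with wild-type YAP.

A different design would be needed if the entries assigned responses to binding partners. S94A weakens association with SRF as well as TEAD, so its inactivity cannot show that TEAD is required. That question is answered by depleting TEAD in cells expressing wild-type YAP. This catalog makes claims only about residues and regions, and those claims hold however many partners use a surface. The mutant comparison is therefore sufficient.

1. Each independent transduction will count as one biological replicate. Technical wells will be averaged within it.
2. Abundance, nuclear localization and viability will be reviewed first. A variant that is poorly expressed, mislocalized or harmful to the cells will be flagged, since its inactivity could have a general cause.
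3. Spheres will be scored blind with a fixed size threshold and expressed per cell plated. IL6 will be normalized to stable reference genes and converted to a linear scale.
4. Wild-type YAP must reproducibly raise a readout above vector for relative activity to be calculated. Otherwise, the denominator will be too small to give a reliable value.
5. Within each replicate, retained activity will be calculated as (variant − vector) / (wild type − vector). The mean and its 95% confidence interval will be reported beside the raw values.
6. Values near zero will indicate that the altered site is needed, values near one that the alteration is tolerated, and intermediate values that activity is partly lost. Estimates with intervals spanning these categories will be marked unresolved.
7. Sphere formation and IL6 induction will be classified separately, because a variant may retain one and lose the other.

If S94A passes the quality checks and is inactive, its entry will say that the response requires an intact serine 94 region in these cells. No additional experimental arms are planned.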